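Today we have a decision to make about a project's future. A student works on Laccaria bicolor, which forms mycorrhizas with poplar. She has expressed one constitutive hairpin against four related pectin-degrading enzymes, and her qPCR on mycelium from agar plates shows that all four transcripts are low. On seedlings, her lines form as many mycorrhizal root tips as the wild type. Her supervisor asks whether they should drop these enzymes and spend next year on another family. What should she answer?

A quick yes would declare four genes dispensable when nobody knows whether they were silenced in the roots. A target that is low on agar can recover in the plant, or overshoot wild type, even with a constitutive hairpin. Regulation among family members may be the reason.

So she needs RNA from colonized roots. She should follow wild type to find early and established stages covering each gene's induction, then harvest her lines, wild type and an empty-vector control at those stages, in at least three biological replicates. She measures each target and its untargeted relatives, with primers outside the hairpin fragments. Target Cq minus the mean Cq of stable fungal references gives ΔCq. Subtracting the ΔCq of wild type in roots of the same age gives ΔΔCq, and with near-perfect efficiency, expression is 2^(−ΔΔCq).

If any target escapes, those normal root tips cannot rule out the family. If all stay low in independent lines, and enzyme activity falls substantially, moving on becomes reasonable. Our limited evidence for such escape comes from pathogens, so this measurement is also how she learns whether her mutualist does it.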